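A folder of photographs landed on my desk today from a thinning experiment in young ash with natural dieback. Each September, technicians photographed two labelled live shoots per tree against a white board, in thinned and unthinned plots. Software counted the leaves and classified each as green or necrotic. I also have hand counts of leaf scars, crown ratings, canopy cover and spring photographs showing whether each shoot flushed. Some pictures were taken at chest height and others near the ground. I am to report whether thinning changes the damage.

These images come about when someone walks up to a tree and looks for a live shoot to hold against a board. On a sound tree, that is a branch tip. On a tree with a dead top, it is often a lush collar sprout. Very vigorous shoots can stay greener and survive better than ordinary ones, for all their extra leaves and nearness to the litter. The software could therefore classify every leaf correctly and still flatter whichever treatment has more ruined trees.

My first job is to label each shoot's origin from the pictures and flag those with more than 20 leaves. I will then view necrosis and spring death against leaf number and origin, one plot and year at a time. The sprout advantage rests on limited observations and may not apply to weak sprouts, so this is where I test both the pattern and the threshold.

Next I need the flagged fraction, f, in each treatment. The overall death rate is (1 − f) times the ordinary rate plus f times the sprout rate. If a third of the thinned sample were sprouts that all lived, thinning would seem to cut deaths by a third without helping a single branch. Flagged shoots get their own analysis, or a reported exclusion if they are few.

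Where spring pictures show death from girdling below the year's growth, I will enter a missing outcome, since infection may have come from elsewhere.

For the ordinary shoots, I will use two linked binomial models, each with tree and plot-by-year random effects. The logit of necrosis takes crown status and cover. The logit of death also takes necrosis probability and defoliation. For the overall thinning effect, I will separately compare ordinary shoots between treatments with plots as replicates, because adjusting for cover would hide part of that effect.

Finally, I will rerun everything with the flagged shoots restored. Zero deaths among n sprouts would give an upper 95% bound near 3/n, and higher with clustering. Future replacement labels belong on ordinary branches, and replacement trees should be symptomatic.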